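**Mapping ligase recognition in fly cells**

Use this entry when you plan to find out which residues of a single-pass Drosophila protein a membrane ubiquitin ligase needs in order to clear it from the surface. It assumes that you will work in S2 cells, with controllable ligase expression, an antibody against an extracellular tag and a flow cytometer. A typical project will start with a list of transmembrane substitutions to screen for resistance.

1. Build a whole-segment replacement along with your point mutants. Use polyvaline, match the native length and leave the flanks alone. This construct matters most, because a single substitution can protect a membrane protein even when the native side chain is dispensable.

2. Scan five extracellular and three cytoplasmic residues next to the membrane as well. A ligase may depend on a position just beyond the helix. Treat hits on one helical face as a clue only.

3. Make a control that keeps its membrane anchor but lacks the cytoplasmic tail that accepts ubiquitin. It shows what resistance looks like in your assay.

4. Express the ligase for two days, using 500 ng/ml doxycycline if your construct is doxycycline-inducible. Stain wild type, polyvaline, one resistant mutant and the control, each with and without ligase. The paired samples separate poor expression from downregulation.

5. Record geometric mean fluorescence with ligase (P), without ligase (M) and in cells carrying no construct (B). Susceptibility equals 1 − (log P − log B)/(log M − log B), so zero means no loss and one means loss to background.

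6. Read polyvaline first. If it is cleared, the residues you changed are not required, whatever the point mutants do. The helix might still make a loose contact, so do not describe it as uninvolved. If expression is poor, the result is uninformative and you need a different scaffold.

7. If polyvaline reaches the surface but resists, show that another ligase can clear it, to exclude a generally unresponsive protein. Then restore candidate residues. Follow up weak rescues, since a single important residue may recover just a sixth or so of the wild-type effect.

8. For hits at native valines, which polyvaline cannot test, try polyleucine first. It is an untried scaffold, so check its surface staining.

9. Match the claim to the constructs. Without an interpretable replacement, record only which substitutions impair clearance.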